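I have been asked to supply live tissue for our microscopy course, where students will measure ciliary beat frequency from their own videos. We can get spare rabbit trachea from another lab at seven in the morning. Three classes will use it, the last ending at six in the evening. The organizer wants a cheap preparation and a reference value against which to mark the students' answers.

The usual first move would be to refrigerate everything in saline and measure one reference value at breakfast. But cold saline and long chilling both reduce the number of beating cells in mouse trachea, so I will not risk either.

My starting point is 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, used from dissection onward and held at 37–37.5 °C without CO₂. Mouse cilia keep going in that for twelve hours without added calcium, magnesium or buffer. I must include the glucose, or I should expect slowing by afternoon.

A single answer key will not work either. With glucose, mouse frequency creeps up by around a third over the day, so I could mark correct evening answers wrong. I will measure an untreated piece from the same rabbit during each class.

All this rests on sparse mouse evidence. I need an eleven-hour rehearsal with rabbit tissue, using L-15 with 10% fetal bovine serum as a comparison and checking frequency, beating cell numbers, bead transport and pH.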